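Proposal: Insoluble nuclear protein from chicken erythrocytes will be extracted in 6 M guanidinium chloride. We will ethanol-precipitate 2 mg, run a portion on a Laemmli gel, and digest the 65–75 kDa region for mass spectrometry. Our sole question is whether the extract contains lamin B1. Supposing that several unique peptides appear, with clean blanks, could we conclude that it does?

Review: The sample is being transferred out of a solvent that seems incompatible with the analysis. Extra transfers can lose material, and are sometimes avoidable. Guanidinium extracts at about 3 M can give readable lanes without cleanup if the wells are flushed and the buffer replaced early, probably because enough protein moves ahead of the precipitate.

For losses to mislead you, however, your claim would have to concern amount or absence. Yours concerns presence. Precipitation may well discard some lamin B1, but it cannot create its peptides, so the conclusion would stand. Precipitate as planned, dissolve the pellet in Laemmli buffer, and run the gel without interruption.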